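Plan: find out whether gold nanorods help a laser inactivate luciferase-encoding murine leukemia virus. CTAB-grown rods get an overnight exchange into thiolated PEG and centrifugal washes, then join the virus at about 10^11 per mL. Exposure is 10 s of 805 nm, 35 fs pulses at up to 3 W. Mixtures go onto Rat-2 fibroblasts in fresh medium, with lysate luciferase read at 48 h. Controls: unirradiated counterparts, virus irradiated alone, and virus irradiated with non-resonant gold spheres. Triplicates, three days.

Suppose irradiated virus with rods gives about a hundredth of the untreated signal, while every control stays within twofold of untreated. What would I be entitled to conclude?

The obvious reading is that rods plus laser inactivate the virus. Dead reporter cells would also give little luciferase, but carryover would have to disable nearly all of them. The unirradiated rod mixture rules that out for the rods and free CTAB. Irradiation could release something new, but there is little to release: the rods amount to roughly tens of micrograms of gold per mL, with probably submicromolar CTAB after exchange and washing, all further diluted in medium. That is not a credible route to a 99% loss. The reading holds: under these conditions, the resonant rods enable the laser to cut infectivity about a hundredfold, by a mechanism this experiment leaves open.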